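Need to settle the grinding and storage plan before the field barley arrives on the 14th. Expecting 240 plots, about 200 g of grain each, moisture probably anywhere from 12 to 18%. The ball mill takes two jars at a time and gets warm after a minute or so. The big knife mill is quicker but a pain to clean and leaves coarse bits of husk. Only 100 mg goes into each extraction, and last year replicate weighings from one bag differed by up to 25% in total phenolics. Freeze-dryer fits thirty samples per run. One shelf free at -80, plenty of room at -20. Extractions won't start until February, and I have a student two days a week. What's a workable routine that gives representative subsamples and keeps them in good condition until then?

I'd dry a properly split 30 g portion from each plot, mill all of it, and store the flour at -20. Last year's 25% most likely came from uneven husk and bran, which hold much of the phenolics, so fine grinding matters more than -80 storage.

- On arrival, remove straw and soil, record moisture, seal the bags and put them at -20. Do the wettest first, since grain at 18% can go mouldy.
- Take about 30 g with a riffle splitter or by quartering, and keep the rest frozen whole.
- Freeze-dry to constant weight, allowing roughly 48 to 72 hours and weighing before and after. That's eight runs, or four to eight weeks around your student's days.
- Knife mill the whole portion in short bursts, mix well, and split off about 5 g, husk included. Brush and vacuum between plots, and wipe with ethanol and let it dry.
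- Ball mill that in suitably sized jars at 25 to 30 Hz in 30 second bursts, cooling between them, until it passes a 0.5 mm sieve, preferably 0.25 mm. Regrind and return whatever stays behind.
- Store in tightly capped tubes, boxed with desiccant in the dark at -20. Use the -80 shelf for small backup aliquots.

At about 20 samples a day, budget twelve student days, or six weeks, overlapping with drying. Spare jars will help, as one pair can cool while the other runs. If you can borrow a cyclone mill with a 0.5 mm screen, it could replace both milling steps. If time gets tight, leave the dried grain frozen and grind nearer February, since it keeps better whole.

Before the 14th, try this on three old samples with six weighings each, aiming for a CV around 5%. If it's worse, grind finer or scale the extraction to 250 mg. Process plots by field block, make a pooled flour QC, and always let tubes reach room temperature before opening, then stir before weighing.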